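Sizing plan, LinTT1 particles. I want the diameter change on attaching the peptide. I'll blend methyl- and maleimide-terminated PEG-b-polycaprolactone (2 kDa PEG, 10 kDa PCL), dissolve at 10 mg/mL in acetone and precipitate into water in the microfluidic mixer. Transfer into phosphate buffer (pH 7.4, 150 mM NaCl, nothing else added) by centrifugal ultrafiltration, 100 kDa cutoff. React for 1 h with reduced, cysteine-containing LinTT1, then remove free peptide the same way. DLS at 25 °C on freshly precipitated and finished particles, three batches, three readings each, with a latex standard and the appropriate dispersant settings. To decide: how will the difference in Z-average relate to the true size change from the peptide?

The difference in Z-average will probably overstate the size change from the peptide, possibly by a large margin, and this comparison cannot separate the peptide's contribution from that of processing.

The true effect should be small. LinTT1 is only about 1 kDa and attaches to just the maleimide-bearing fraction of the PEG chains, so I would expect roughly a few nanometres of added diameter at most.

Could ultrafiltration into saline add as much by clumping the particles? It easily could here. The polymer is only about 17% PEG by mass, with short chains protecting a hydrophobic core, and there is no added stabiliser. Salt at 150 mM screens the charge repulsion that helps keep fresh particles apart in water. Centrifugation then crowds them against the membrane, where imperfectly covered cores can stick together. The finished particles go through this twice, while the reference particles never do.

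DLS is very sensitive to the outcome. For small particles, scattering rises roughly with the sixth power of diameter, so a minor population of clusters can shift the Z-average by more than the entire peptide layer. Removing acetone may shrink the cores somewhat, but there is no reason for the two effects to cancel. The latex standard and dispersant settings ensure correct measurement of whatever is in the cuvette, and three batches will simply reproduce a systematic processing effect.

I should split each batch and take one half through identical filtration and incubation without peptide, then compare the two halves in the same buffer. Measuring size and polydispersity after the first exchange will show whether clumping has begun. If it has, I should switch to dialysis or gel filtration for both halves, since a shift of a few nanometres cannot be read reliably against an aggregated background.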